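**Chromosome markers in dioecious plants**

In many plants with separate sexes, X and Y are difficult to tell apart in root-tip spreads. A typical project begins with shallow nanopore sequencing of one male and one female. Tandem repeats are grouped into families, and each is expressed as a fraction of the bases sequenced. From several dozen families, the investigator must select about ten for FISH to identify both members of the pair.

Reserve at least half the panel for families chosen regardless of sex bias, including highly and moderately abundant satellites. Ranking by male/female ratio misses useful markers, because autosomal copies mask Y enrichment and equal amounts may occupy different positions on X and Y. Even the highest ratio, with megabases of excess, can reflect an autosomal polymorphism.

Fill the other places with biased families, most abundant first, retaining rare ones with at least twofold male enrichment or no female reads as possible Y-exclusive probes. This allocation rests on limited evidence, so verify patterns in several plants per sex.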